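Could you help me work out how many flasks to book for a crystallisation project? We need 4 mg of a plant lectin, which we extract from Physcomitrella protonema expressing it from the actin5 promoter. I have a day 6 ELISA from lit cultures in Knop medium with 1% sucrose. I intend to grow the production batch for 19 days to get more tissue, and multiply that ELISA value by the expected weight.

Drop the sucrose before sizing the batch. In this system, 1% sucrose or glucose can remove most of the product over two to three weeks, so your early ELISA could badly overestimate the harvest.

Grow sugar-free pilot flasks with and without 10 µM 1-naphthaleneacetic acid, three of each, sampling through day 19. This auxin induces caulonema, as sugar does, but can raise production. The evidence is narrow, so include three sucrose flasks to check your lectin. Then divide 4 mg by the best yield per flask (lectin per gram × fresh weight), allowing for purification losses.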